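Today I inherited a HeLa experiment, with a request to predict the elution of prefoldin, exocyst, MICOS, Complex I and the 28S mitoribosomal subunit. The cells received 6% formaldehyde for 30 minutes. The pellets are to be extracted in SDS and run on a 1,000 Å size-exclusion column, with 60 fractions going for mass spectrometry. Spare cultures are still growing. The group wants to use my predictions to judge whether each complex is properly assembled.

A forecast drawn from assembled masses would put Complex I and the 28S subunit near a megadalton, and healthy cells would then look defective. Only covalently joined subunits stay together in SDS, and even this much formaldehyde can leave complexes in or facing the matrix unsecured. I predict that both will elute mostly late, as monomers of typically tens of kilodaltons. Prefoldin and exocyst should hold. So should MICOS, near 2 MDa, which means it cannot vouch for the matrix.

My first and most important job is to establish crosslinking compartment by compartment. I will titrate formaldehyde on the spare cultures and blot, wanting tubulin mainly beyond dimers and GAPDH mainly no bigger than tetramers. That covers just the cytosol, so I will add MIC60, a small mitoribosomal protein and a Complex I matrix-arm subunit.

Next I will extract in 4% SDS, never exceeding 37 °C, and run the column in 0.2% SDS. The 95 °C reversal waits until fractions are collected. The column should span about 8 kDa to 2 MDa, but I must calibrate in this buffer because denatured proteins run differently.

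For every peak I will compute apparent mass over monomer mass. A whole complex sitting near one has probably dissociated. Void peaks and ratios up to about two stay out of interaction prediction. I will also calculate each complex's median pairwise Pearson correlation, always beside its peak position, since freed ribosomal proteins of similar size could score deceptively well.

Finally, I need a native run. Anything intact there but monomeric after fixation and SDS was probably underlinked, and I will judge its assembly from the native data. A different dose or an NHS-diazirine reagent would be a gamble.

I should tell the group that the matrix pattern has a narrow basis, and that poor access and unfavorable chemistry both remain possible. Our controls will show whether it holds here.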